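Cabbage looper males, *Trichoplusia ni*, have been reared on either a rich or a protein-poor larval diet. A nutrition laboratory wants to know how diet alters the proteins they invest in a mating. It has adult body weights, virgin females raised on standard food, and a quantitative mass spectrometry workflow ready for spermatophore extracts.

Start with what makes up the amount of any intact protein in a dissected spermatophore:

Amount recovered = male input + female input − loss to male enzymes − loss to female enzymes.

Only the first term represents his investment. The female terms need not cancel between diets, because females may respond differently to different males. Rinsing may leave her material behind, and excluding proteins seen in virgin females throws away his share of anything both produce.

To shrink both female terms, remove her while the spermatophore is still being made. This need not truncate the male input. In *Spodoptera exigua*, a male separated after five minutes of copulation completes his spermatophore externally. Whether cabbage loopers do so must be tested first.

1. Pair a few virgins from each treatment with standard females during darkness, and time the onset of copulation.
2. Gently uncouple them at five minutes, treating that interval as a starting point for this species.
3. Hold each male alive in a clean pot, and record whether production continues and when it ends.
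4. Compare the bulb, neck and filling with spermatophores dissected immediately after undisturbed matings.
5. If males on both diets finish, collect the experimental samples this way with clean forceps, discarding incomplete or damaged ones. Otherwise, use immediate dissection for both groups and acknowledge the female contribution.

The equation still contains loss to male enzymes. In *S. exigua*, at least one accessory gland protein is cleaved even in external spermatophores, so this term cannot be set to zero. Two more steps follow.

6. Snap-freeze every sample after the same short delay, and extract with protease inhibitors.
7. Search for semi-tryptic peptides too, and include virgin accessory glands to show the starting forms.

Finally, the female terms are only inferred to be small. Check natural spermatophores and unmated reproductive tracts of each sex before attributing differences to male investment.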